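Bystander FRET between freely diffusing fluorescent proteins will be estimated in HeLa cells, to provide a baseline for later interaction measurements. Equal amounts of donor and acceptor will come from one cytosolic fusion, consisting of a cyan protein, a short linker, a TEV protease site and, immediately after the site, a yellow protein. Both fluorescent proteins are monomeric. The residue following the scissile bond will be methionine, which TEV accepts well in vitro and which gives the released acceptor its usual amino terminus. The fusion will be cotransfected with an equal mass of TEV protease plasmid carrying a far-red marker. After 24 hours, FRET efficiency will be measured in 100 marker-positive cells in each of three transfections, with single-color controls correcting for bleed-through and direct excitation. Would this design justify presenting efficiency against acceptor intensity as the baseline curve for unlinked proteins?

Bystander FRET in the cytosol should be very small. With a Förster distance near 5 nm, acceptors must approach millimolar concentrations before random neighbors quench a donor substantially, so tens of micromolar would give efficiencies of around a percent. Any competing signal has to be judged on that scale. Bleed-through and direct excitation are covered by the single-color controls, and monomeric proteins should associate little at these concentrations. Methionine is not ordinarily a destabilizing amino terminus, so selective loss of the released acceptor is also unlikely.

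Every donor, however, begins life tethered to an acceptor, and nothing in the design measures how many are released. The far-red marker shows that a cell received the protease plasmid. Acceptance of methionine in vitro shows that the sequence can be cut. Neither gives the extent of cutting in HeLa cytosol, where the site sits close against a folded protein and new fusion is still being made at 24 hours.

How much uncut fusion would matter? If the intact construct transfers with 30% efficiency, a plausible figure for a short linker, then even 90% cleavage leaves an apparent efficiency of about 3%. That could exceed the entire bystander signal. Nor would it necessarily appear as a constant offset that could be subtracted, because the ratio of protease to substrate varies among cotransfected cells. If bright cells cleave less completely, efficiency will rise with acceptor intensity, just as true bystander FRET does. Three hundred cells would define that misleading curve precisely, and real but weak interactions would later be dismissed for failing to exceed it.

Cleavage may prove nearly complete, but the design as written does not justify calling the result a baseline for unlinked proteins. The baseline should instead come from donor and acceptor expressed from separate plasmids, which is workable because bystander efficiency depends on acceptor concentration and does not require equal amounts. The cleaved fusion should stand in for that pair only if their curves agree over the same intensity range.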